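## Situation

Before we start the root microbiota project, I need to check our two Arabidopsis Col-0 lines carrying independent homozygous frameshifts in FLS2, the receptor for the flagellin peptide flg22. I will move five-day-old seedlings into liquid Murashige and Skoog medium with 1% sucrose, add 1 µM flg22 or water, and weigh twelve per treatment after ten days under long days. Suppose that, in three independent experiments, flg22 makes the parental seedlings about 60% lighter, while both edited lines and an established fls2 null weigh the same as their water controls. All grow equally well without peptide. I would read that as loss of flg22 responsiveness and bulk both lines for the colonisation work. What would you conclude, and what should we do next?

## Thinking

The parent loses about 60% of its weight with flg22, and the edited lines lose none. I want to see whether anything other than lost responsiveness could give that pattern.

Inactive peptide would make every genotype look resistant, but the parent responded in all three experiments, so that fails. Sickly mutants might have too little growth left to inhibit, but all the lines grow equally well in water. Nonspecific toxicity from the peptide preparation should also have affected the established fls2 null, which was untouched. The inhibition therefore depends on the receptor I meant to remove.

Could an unrelated mutation from editing be responsible? It would have to abolish the same response in two independent lines, each already carrying a homozygous frameshift in the known receptor. That is far less plausible than the direct explanation. A frameshift can sometimes leave a partly functional protein, so I should consider that too. However, I know 1 µM is a high dose for this assay, and ten days gives weak signalling time to accumulate into a weight difference. Both lines repeatedly match the null. I cannot exclude a trace of activity, but nothing here suggests it, and another signalling assay is unlikely to change my choice of lines.

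The project concerns roots, whereas I am weighing whole seedlings. Could the roots still respond? They are bathed in the peptide, and as far as I know Arabidopsis roots use the same FLS2 receptor, with no substitute for detecting flg22. These inherited edits are present in every tissue, so I have no good reason to suspect an exception. The plants will still detect other microbial signals, but my claim concerns only flg22, and whether losing that response changes colonisation is what the project will find out.

Given those results, I would be very confident that both lines have lost flg22 responsiveness. I will bulk both and proceed with the colonisation work.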